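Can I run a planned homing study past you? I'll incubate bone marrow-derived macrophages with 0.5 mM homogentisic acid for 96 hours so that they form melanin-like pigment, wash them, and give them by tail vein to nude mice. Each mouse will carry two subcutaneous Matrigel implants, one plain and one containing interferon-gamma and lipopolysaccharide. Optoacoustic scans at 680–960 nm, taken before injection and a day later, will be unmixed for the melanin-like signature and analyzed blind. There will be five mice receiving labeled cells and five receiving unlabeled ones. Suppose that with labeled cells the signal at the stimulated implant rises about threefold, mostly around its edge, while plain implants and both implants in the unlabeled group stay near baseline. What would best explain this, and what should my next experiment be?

The first alternative I would weigh is blood. An inflamed implant develops a congested rim, and haemoglobin absorbs across your wavelengths, so imperfect unmixing could put a false melanin signal exactly there. However, your unlabeled group has the same inflamed implants and stays near baseline. Pigmented cells would have to provoke a much larger vascular response, which was then misassigned to melanin, to produce a threefold rise. That is unlikely. Blood may affect the precise magnitude, but it does not explain the pattern.

The other possibility is that pigment arrives without its original cells, either leaking from vessels or carried by host phagocytes that ate dead donor cells. Washing limits free pigment, and material released from dying cells should mostly be cleared by the liver and spleen. Some transfer may occur, but it is a less likely source of most of the signal within one day.

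The best explanation is that your labeled macrophages homed preferentially to the stimulated implant. The rim fits well, because cells leave vessels in the surrounding tissue and have had little time to penetrate the avascular gel. The threefold rise describes signal over baseline and is not yet a cell count.

Next, I would repeat the experiment with pigmented macrophages carrying an independent marker, such as GFP, and remove both implants with their surrounding tissue straight after scanning. Look for pigment within GFP-positive, F4/80-positive cells at the rim, and count live donor cells by flow cytometry to relate signal to cell number.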